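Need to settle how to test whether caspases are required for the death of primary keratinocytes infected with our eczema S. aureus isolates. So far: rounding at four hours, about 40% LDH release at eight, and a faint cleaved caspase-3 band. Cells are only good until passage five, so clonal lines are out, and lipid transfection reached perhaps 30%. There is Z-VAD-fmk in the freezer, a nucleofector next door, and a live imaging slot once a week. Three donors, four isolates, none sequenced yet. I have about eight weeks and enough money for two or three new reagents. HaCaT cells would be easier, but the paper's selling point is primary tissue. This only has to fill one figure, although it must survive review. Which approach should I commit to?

Commit to inhibitors in the primary cells, confirming any protection by pooled knockout. Z-VAD also inhibits staphopain A, a protease intracellular S. aureus uses to kill epithelial cells, so protection cannot establish caspase dependence, even with normal bacterial growth. Eight weeks is tight for genetics across three donors, and a faint caspase-3 band with substantial lysis may well mean caspase-independent damage.

Buy Q-VD-OPh and the caspase-1/4 inhibitor VX-765, borrow a dead-cell dye if needed, and reserve money for the knockout. Use each inhibitor at 20 µM, with your Z-VAD at 50 µM for comparison, starting an hour before infection. Don't assume either new drug spares staphopain. Match DMSO and include uninfected drug controls.

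Spend two weeks piloting one donor. Show that both pan-caspase inhibitors block staurosporine-induced apoptosis and formation of mature p17 caspase-3 during infection, adding PARP if you can borrow the antibody. Check that bacterial growth is unaffected. These controls make a negative result publishable. If anything protects, order guides immediately.

In weeks three to six, test all donors and isolates, measuring LDH at four, eight and twelve hours and treating donors as your replicates. Use weekly imaging to distinguish delayed death from rescue.

Keep the last fortnight for follow-up. If protection is clear, nucleofect Cas9 ribonucleoproteins against the implicated caspase, confirm protein loss, and test the uncloned pool with and without drug. If there is none, conclude that caspase activity is dispensable for lysis under these conditions, and test filtered bacterial supernatant for toxin activity, though this misses killing from within.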